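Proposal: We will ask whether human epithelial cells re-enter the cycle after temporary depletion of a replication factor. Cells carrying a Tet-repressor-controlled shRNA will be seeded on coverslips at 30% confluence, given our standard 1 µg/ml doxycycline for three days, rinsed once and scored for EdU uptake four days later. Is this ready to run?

Review: Not yet. A dose chosen for switching something on is being used in a test of switching it off. Any large surplus makes it more likely that what survives rinsing still works. Residual doxycycline could sustain the shRNA, making a temporary arrest look permanent.

I can only suspect this in your cells, but trypanosomes suggest a remedy. For VSG RNAi in bloodstream Trypanosoma brucei, doxycycline titrated to about 300 pg/ml gives full arrest and still allows recovery. Tetracycline, though a weaker binder, takes about 2 ng/ml and is reportedly less consistent.

Keep doxycycline, but find your own minimum, which may be much higher. Using tetracycline-free serum, dilute in threefold steps from your standard dose until arrest weakens. Adopt the lowest concentration that arrests fully every time, and confirm that the target mRNA rebounds after rinsing before scoring EdU.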